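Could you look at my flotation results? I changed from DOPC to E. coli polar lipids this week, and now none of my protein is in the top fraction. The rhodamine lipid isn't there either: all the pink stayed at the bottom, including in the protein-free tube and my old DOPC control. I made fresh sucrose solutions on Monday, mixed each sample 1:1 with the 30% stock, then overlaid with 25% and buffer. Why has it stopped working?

Your bottom layer is too light. Mixing 1:1 with 30% sucrose gives 15%, so the 25% overlay sinks through it and destroys the gradient. That explains why the DOPC control failed too. Your earlier stock was probably 60%.

Mix samples 1:1 with 60% (w/v) sucrose in assay buffer to give 30%, pipetting thoroughly, then gently overlay with 25% and buffer. Check that you can see sharp interfaces, and spin as before.

Test protein-free DOPC and polar lipid liposomes first. Both should give a pink band at the boundary between 25% and buffer. If they don't, check the solutions by refractometer or by weighing 1 ml (about 1.22 g for 60% and 1.09 g for 25%). This run says nothing yet about whether your protein binds the new lipids.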